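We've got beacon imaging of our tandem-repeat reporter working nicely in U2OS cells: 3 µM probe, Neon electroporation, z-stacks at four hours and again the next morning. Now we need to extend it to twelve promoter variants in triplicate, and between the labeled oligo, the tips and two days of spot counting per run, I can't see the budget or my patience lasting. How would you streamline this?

I'd drop beacons for the screen, since ranking promoters doesn't need live RNA imaging. If the reporter encodes a fluorescent protein, use 96-well flow cytometry at 24 to 48 hours. Otherwise, use RT-qPCR outside the repeats, with DNase treatment and no-RT controls. Normalize to a cotransfected reporter, or integrate all variants at one site.

- For RNA counts per cell, do smFISH in glass-bottom plates. One labeled oligo against the repeat, at roughly 10 to 50 nM, covers every variant without electroporation.
- For live dynamics, take only the best two or three back to beacons, using 10 µL tips and the lowest dose giving full counts (try 0.4 to 0.8 µM). At 3 µM, 2′-O-methyl beacons against 3′-UTR repeats can raise expression in some lines, so check next-day RNA and protein against mock-electroporated cells. Skip the morning stacks, which tend to undercount.
- Automate counting with Cellpose and Big-FISH, checked against your hand-counted stacks.

Include your current construct on every plate, and run replicates on separate days.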